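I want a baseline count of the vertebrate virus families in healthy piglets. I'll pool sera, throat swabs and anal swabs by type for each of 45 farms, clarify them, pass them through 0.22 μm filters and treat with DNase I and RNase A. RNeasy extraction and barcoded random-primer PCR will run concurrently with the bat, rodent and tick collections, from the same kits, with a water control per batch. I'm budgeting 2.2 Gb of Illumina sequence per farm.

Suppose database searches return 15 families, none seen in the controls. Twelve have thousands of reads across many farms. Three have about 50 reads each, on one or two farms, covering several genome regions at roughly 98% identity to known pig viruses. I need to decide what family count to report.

Your decision turns on the three sparse families, so I would first ask whether they came from the collections processed alongside them. Carryover or barcode misassignment can produce 50 reads, and a clean water control won't exclude a sporadic event. However, material from bats, rodents or ticks should resemble those animals' viruses. Yours match known pig viruses at about 98% across several regions, so this explanation needs the wildlife samples to contain essentially porcine viruses. That is unlikely, and easy to check in their reads. Leakage between pig pools could change which farms are positive, but would not add a family.

The reagents could also contribute sequence. Silica columns can carry small circular or parvovirus-like DNA, DNase I and RNase A commonly come from bovine pancreas, and reverse transcriptase can contribute murine retroviral sequence. These should match their own sources and tend to recur across batches or in controls. Pig-specific matches on one or two farms fit poorly. Random PCR can multiply one stray fragment into 50 reads, but would not spread it across several genome regions.

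The handling is more likely to lose viruses than to invent them. Clarification and 0.22 μm filtration remove cell-associated and large particles, nucleases destroy genomes in damaged virions, and RNeasy recovers DNA less dependably than RNA. Together with pooling, these steps make low counts unsurprising for a real virus. They limit completeness without undermining what you detected.

I would report 15 vertebrate virus families detected, stating that twelve were abundant and widespread, while three had about 50 reads each on one or two farms. Give the coverage and identity for those three, and describe the total as a minimum under this protocol. Targeted PCR on the original material would strengthen individual farm assignments, but you have no good reason to cut the count to twelve.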